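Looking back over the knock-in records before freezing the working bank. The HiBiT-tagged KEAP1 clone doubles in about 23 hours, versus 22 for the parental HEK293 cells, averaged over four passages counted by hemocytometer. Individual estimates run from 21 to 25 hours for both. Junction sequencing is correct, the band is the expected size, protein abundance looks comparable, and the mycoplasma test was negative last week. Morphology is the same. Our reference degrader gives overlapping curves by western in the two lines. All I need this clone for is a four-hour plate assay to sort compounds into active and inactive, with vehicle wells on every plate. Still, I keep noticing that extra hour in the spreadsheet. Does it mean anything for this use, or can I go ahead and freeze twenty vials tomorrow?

Go ahead and freeze the twenty vials. A one-hour difference is well within the 21 to 25 hour scatter you see in both lines, and hemocytometer counts over four passages can't resolve it. Even if it were real, it would change cell number by about half a percent over four hours, and your vehicle wells use the same clone, so it would cancel out. The overlapping degrader curves are the evidence that matters for your assay.

For tomorrow, the usual routine is all you need:

- Harvest at about 70 to 80% confluence, with viability above 90%.
- Freeze 1 to 2 million cells per vial in your usual medium with 10% DMSO. Working in small batches limits the time they sit warm in DMSO.
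- Cool at about 1 °C per minute to minus 80 °C, then move them to liquid nitrogen within a day or two.
- Thaw one vial after a week to check recovery and HiBiT signal.

When you start screening, put the reference degrader on every plate beside the vehicle wells, so you know each plate could have detected an active compound. In the spreadsheet, you can record the doubling time as indistinguishable from parental.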